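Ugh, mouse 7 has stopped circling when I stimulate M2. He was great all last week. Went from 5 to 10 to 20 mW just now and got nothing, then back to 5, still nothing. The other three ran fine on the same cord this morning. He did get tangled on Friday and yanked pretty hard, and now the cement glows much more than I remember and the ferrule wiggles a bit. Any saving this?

Probably not for this experiment. A wiggling ferrule after a yank means the implant has come loose, and the extra glow suggests that the fiber snapped or pulled up and is spilling light into the cement. The other three mice clear the cord and light source. Stop stimulating and tethering him, since more power won't help and another tug could take the cap off.

1. Check him now for bleeding, swelling, discharge, exposed skull, weight loss, hunching or abnormal movement. Remove anything the implant could snag on, and have the vet see him today about pain relief and repair. Exposed brain or neurological signs need immediate attention and usually euthanasia.
2. If the vet agrees, look under anesthesia at what actually moves. If the whole cap rocks, it has separated from the skull, and cementing over it can trap infection. That is usually an endpoint.
3. If only the ferrule moves and the cap is solid, fresh cement can secure it, but won't mend broken glass. Don't push it back down. Once he has recovered, one test at your usual power will tell you whether it still works.
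4. If he is especially valuable and the bone is healthy, replacing the fiber may be feasible because M2 is superficial. That needs protocol approval for a second surgery, and scarring may make his responses hard to compare.

Otherwise, I'd perfuse him and confirm expression and placement, which supports last week's data. Postfix the head with the implant in place to preserve the track, then inspect the fiber for a break. Exclude everything since Friday's tangle as implant failure, and note the 20 mW exposure for when you read the histology.

Before the next session, check the other three caps and make sure the rotary joint turns freely without excess slack in the cord. For his replacement, a dry, scored skull with a Metabond base and an anchor screw will hold better.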